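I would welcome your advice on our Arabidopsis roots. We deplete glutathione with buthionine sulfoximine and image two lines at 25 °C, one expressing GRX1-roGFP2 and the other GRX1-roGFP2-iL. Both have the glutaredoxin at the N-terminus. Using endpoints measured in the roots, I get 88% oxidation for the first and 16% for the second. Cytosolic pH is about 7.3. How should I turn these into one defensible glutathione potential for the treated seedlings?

Begin by assigning each fusion its own midpoint: −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL. The free sensors lie near −278 and −238 mV, but those values describe different proteins. Glutaredoxin's being a catalyst does not prevent its attachment from altering the sensor's disulfide stability. The customary −280 mV would make your first line read about 10 mV too oxidizing.

Next, calculate E = E°′ + 12.85 ln[OxD/(1 − OxD)], where OxD is the oxidized fraction. Both lines give about −264 mV. Subtract 59.16 × (7.3 − 7) to reach about −282 mV, and report the midpoints and pH with it. The agreement is useful because each reading is near an edge of the reliable 10–90% window.

Finally, verify the midpoints if you can. The evidence is thin, especially for the iL shift, which is about as large as its uncertainty. Titrate each fusion beside its free sensor for 2–3 hours in degassed pH 7.0 buffer. Use reduced/oxidized DTT (−323 mV) for roGFP2 and dihydrolipoate/lipoate (−290 mV) for roGFP2-iL, then fit the same equation.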